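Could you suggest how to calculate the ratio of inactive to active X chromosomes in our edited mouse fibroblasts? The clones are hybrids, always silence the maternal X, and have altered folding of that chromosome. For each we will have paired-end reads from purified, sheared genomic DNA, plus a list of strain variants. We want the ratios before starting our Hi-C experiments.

With structurally different samples, I first ask whether structure can add to the signal and pose as abundance. That happens in brain MRI, where crossing nerve fibres inflate an index meant to track water moving along vessels.

It probably happens in Hi-C too. Within-chromosome pairs overcount the inactive X, sometimes more in edited clones than in the parent, so one counts only between-chromosome pairs. But that route requires reads generated from contacts in folded chromatin. Yours come from purified DNA, where the folding is gone.

Ordinary coverage is therefore right. Remove duplicates, and count all confidently mapped reads that carry strain variants. Divide the maternal-to-paternal X ratio by that of the balanced autosomes. Expect about 1 for equal copies, or 2 for an extra inactive X throughout the clone.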